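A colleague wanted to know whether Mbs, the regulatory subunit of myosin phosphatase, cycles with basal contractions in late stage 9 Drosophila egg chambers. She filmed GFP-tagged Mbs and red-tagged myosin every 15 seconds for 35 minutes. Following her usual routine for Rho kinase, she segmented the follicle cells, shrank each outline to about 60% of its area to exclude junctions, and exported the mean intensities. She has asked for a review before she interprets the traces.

The telling detail is that her masks still cover most of each cell. That works for Rho kinase, which is recruited into the basal plane. Phosphatase instead redistributes within the plane toward accumulating myosin, with little change in its total. Her masks therefore contain both the area that gains Mbs and much of the area that loses it.

If a patch occupies fraction p of the cell and draws evenly on the rest, an enclosing mask of fraction f preserves p(1 − f)/[f(1 − p)] of the amplitude. For a patch covering a fifth of the cell, her masks would preserve only a sixth, which could pass for noise. She should extract the data again as follows.

1. Register every cell on its centroid and make a time average of myosin.
2. Using that image alone, center a small square on the brightest medial patch, within its half-maximum contour and away from junctions. This is the decisive change.
3. Lock the square to the cell, since selecting bright pixels anew in each frame can introduce correlations. A traveling pulse would need a region that follows it.
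4. Measure both channels in the square and the complete basal outline, correct bleaching, and divide each trace by its mean.
5. Read the period from the local trace's first autocorrelation peak beyond zero. Read the delay from the maximum of corr[myosin(t), Mbs(t + τ)], where positive τ means Mbs trails. Phase equals 360° × delay / period.
6. Repeat for the complete outline. Oscillation only in the square suggests redistribution, while oscillation in both suggests net recruitment.

These placement rules are starting points. She should vary the size in a few cells, choose the smallest with a stable delay, and apply that rule throughout. Under redistribution, larger squares should lose amplitude and the surroundings should darken during pulses. An inert fluorophore will check for contraction and focus artifacts, and antibody staining at different pulse stages will test whether endogenous Mbs behaves similarly.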